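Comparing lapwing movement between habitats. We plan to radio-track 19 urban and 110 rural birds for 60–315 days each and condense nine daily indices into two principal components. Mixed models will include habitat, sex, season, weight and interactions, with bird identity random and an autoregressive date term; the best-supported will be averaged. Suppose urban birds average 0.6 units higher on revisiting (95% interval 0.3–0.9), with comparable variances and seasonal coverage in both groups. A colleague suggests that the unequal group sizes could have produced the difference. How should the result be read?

Mixed models were developed largely for unbalanced, grouped records, such as those from livestock breeding. They do not require equal group sizes. They rely on reasonably independent individuals, a suitable variance structure and proper handling of repeated observations. Here, bird identity and the autoregressive term account for repeated days, while variances and seasonal coverage are comparable.

Having 19 birds against 110 mainly reduces precision, which the interval already reflects. Imbalance could make that interval too narrow if the smaller group were much more variable, but it is not. The standard error, roughly 0.15, would have to double for the interval to reach zero.

The rural birds will also dominate the principal components. That could alter the meaning of the revisiting axis if the indices were related very differently in urban birds. However, both groups are scored with the same loadings, and unequal numbers alone do not create a separation along that axis.

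The result should be read as evidence that urban lapwings revisit more, by about 0.6 component units (95% interval 0.3–0.9), allowing for the modelled covariates. Unequal group sizes do not explain it. It is an association with habitat, since birds were not assigned to where they live.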